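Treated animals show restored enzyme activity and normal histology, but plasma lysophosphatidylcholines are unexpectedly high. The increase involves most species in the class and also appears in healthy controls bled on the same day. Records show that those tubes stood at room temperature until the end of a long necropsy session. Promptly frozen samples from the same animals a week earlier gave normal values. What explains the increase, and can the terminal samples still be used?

The increase almost certainly arose in the tubes. At room temperature, lecithin:cholesterol acyltransferase and plasma phospholipases keep converting phosphatidylcholine to lysophosphatidylcholine (LPC). A class-wide rise that includes healthy controls, with normal values a week earlier, fits this well and gives no reason to doubt the treatment.

The terminal samples remain usable for stable analytes, such as total cholesterol, total fatty acids after hydrolysis and most sphingomyelins. Exclude LPCs, other lysophospholipids, free fatty acids, oxylipins and sphingosine-1-phosphate, plus glucose and lactate if the tubes held whole blood. If C26:0 LPC is your disease marker, it may be less affected, but verify that separately. Avoid applying a correction factor from the controls, because the tubes stood for different times.

For a quick check, plot LPC against bleed order, expecting the highest values in the earliest tubes. To establish what is salvageable, hold aliquots from three or four fresh control bleeds under the same conditions for zero, two and four hours and the longest delay. Keep analytes that change by less than about 15%. Report the previous week's LPC values as their own time point, and explain the exclusion.

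Next time, collect into EDTA on ice, spin at 2,000 g for ten minutes at 4 °C within half an hour, and freeze the plasma on dry ice in the necropsy room.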